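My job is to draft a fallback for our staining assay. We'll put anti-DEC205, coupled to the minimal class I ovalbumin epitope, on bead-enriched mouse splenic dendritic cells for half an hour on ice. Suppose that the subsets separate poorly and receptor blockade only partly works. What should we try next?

We're expecting a modified protein to behave like its parent, yet whatever is added can change what it touches. A Toxoplasma kinase carrying a fluorescent degradation tag can impair parasite gliding before degradation is even triggered, probably through bulk.

Our addition is the peptide. If I overlook it, I'll waste time blaming Fc receptors or aggregates for the extra staining.

This epitope is known to bind dendritic cells itself, cold or not, with or without DEC205. So I'll preincubate for 15 minutes with 15 µM free unbiotinylated peptide, alone and with blocking antibody. Peptide alone should largely clear an equally loaded isotype conjugate's staining and partly reduce ours. If so, I'll request a longer peptide or a full-length genetic fusion and repeat the blockade. Any oligonucleotide we attach later will need separate competition.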